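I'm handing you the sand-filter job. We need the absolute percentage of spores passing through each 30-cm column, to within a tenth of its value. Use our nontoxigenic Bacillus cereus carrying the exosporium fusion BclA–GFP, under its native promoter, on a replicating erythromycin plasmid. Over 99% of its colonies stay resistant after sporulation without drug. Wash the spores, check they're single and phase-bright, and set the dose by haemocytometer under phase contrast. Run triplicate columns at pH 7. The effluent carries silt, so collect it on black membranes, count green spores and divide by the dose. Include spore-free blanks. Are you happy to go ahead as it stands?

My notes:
I'm being asked for an absolute fraction, so the top and bottom of the ratio have to count the same things. The dose includes every phase-bright spore, while the effluent count includes only those green enough to see on a silty membrane. Any shortfall in detection will look like retention by the sand, equally in all three columns.

Plasmid loss would be the obvious source of dark spores, but over 99% resistance makes that minor. Does it show that they glow, though? Resistance tells me the spore inherited a plasmid. The fusion is made in the mother cell and assembled onto the outside of the spore, so brightness depends on that cell's copy number, expression and assembly, and on the exosporium surviving washing. A spore can be dim and still give a perfectly resistant colony. Nobody has given me the visible fraction, and if it were 80%, a true passage of 10% would read as 8%, twice the permitted error.

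I'm not worried about pH, since GFP fluoresces well enough at 7 and conditions are mild. Fluorescent grains in the silt could add false spores, but the blanks cover that. What blanks cannot show is real spores buried under silt or lost against its background, which pushes the answer in the same direction as weak labelling. Counting noise is manageable, since about 400 spores per measurement brings it to around 5%, and I can read more fields if needed.

So I'll go ahead with one change. I'll spike a known haemocytometer count of the same washed batch into spore-free column effluent, collect it at the same silt load per membrane, and count it with identical settings. Dividing the apparent passage by that recovery corrects for dim and hidden spores together. Recovery may turn out nearly complete, but I can't promise a tenth without knowing it, and I'm fairly confident these few extra membranes deal with the main risk of bias.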